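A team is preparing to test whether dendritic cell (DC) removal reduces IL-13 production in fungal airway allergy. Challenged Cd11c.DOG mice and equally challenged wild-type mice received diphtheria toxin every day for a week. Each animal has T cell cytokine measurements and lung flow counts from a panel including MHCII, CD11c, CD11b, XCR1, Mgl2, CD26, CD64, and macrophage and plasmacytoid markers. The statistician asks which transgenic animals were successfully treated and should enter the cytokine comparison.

**Should inclusion require a low total DC count?**

No. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can outnumber those in controls and completely offset conventional DC losses. Requiring fewer MHCII+CD11c+ or CD11b+ DCs could reject well-depleted mice and favour those with mild inflammation, biasing the IL-13 comparison.

**What should decide inclusion?**

Use resolved subsets, assessed blind to cytokine values. Remove macrophages by combined markers, retaining CD64+ DCs. With gates set on inflamed controls, count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. For each animal and subset, compute 1 − (its count / mean wild-type count). Look for loss of both conventional subsets, and suspect failure where cDC1s, plasmacytoid DCs and alveolar macrophages persist. The offset rests on limited evidence, so check it by summing subset changes, unclassified cells included.

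**Would lower IL-13 then identify the responsible subset?**

It would not, because several DC populations and alveolar macrophages change together. Attribution requires a selective model, such as Mgl2-DTR, with draining lymph nodes examined as well.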